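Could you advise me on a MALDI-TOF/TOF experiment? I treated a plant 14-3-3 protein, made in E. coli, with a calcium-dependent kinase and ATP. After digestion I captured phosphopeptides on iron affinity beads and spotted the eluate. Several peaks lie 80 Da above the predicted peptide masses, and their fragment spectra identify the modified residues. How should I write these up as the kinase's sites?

For now, call them detected sites. Bacterially made protein can give such peaks without added kinase, and they appear erratically, so one control can mislead. Prepare at least three independent substrate-plus-ATP reactions and three with kinase, using one batch. Add β-casein, then digest, enrich and spot them identically. Respotting one eluate does not replicate the preparation. Measure each candidate peak in every spectrum, normalise to the spike, and credit the kinase only for reproducible increases beyond replicate scatter. Laboratories report differing backgrounds, so let these controls establish yours.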